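Preparing an organism for observation can change what it does, even when it looks healthy. Arabinose, used to turn on a fluorescent label in Pseudomonas, can reduce the bacterium's secretion and its spread within host cells, for reasons unknown. Secretion-deficient mutants stay confined regardless, so labeling both alike understates their difference.

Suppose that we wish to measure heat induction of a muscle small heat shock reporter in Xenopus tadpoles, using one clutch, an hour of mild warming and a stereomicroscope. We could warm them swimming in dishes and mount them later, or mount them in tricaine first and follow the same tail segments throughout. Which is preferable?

The second design lets a viewing aid act while the groups should be diverging. Tricaine, like the sugar, could suppress the behavior that separates them, while unheated tadpoles, like the mutants, have little response to lose. Induction would be underestimated.

This happens with the zebrafish hspb11 reporter, where mild heat seems to work through muscle activity and tricaine during heating eliminates the response. In tadpoles it remains a possibility, to be settled with heated and unheated groups of 20–30, each with and without anesthetic. Until fold induction proves equal under both conditions, take the first design. Warm the animals swimming, check that movement increases, and anesthetize only to measure fluorescence.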